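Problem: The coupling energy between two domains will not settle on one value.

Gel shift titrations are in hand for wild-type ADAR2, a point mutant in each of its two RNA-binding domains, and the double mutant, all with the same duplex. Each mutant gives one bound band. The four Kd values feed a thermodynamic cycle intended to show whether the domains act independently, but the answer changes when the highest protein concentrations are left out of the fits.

Possible cause: The corners of the cycle may describe different assemblies. When a protein can self-associate, knocking out one RNA-binding domain may enlarge its complex while lowering affinity. The fitted constant then includes protein-protein interactions, even if only one band appears.

Check: Titrate all four proteins side by side and look for mutant bands lagging behind the wild-type complexes. Then, most importantly, estimate each complex's mass by gel filtration at a minimum of three concentrations across its binding curve. Confirm the protein's position by western blot, and run duplex and protein separately as controls. Mass that rises with concentration suggests multimers. Light scattering can resolve uncertain assignments.

Remedy: If all four stoichiometries agree, compute ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] for each mutant, after checking that the titrations reach saturation. The coupling energy is the double mutant's value minus the sum of the singles. If any corner differs, withhold the coupling energy and tabulate apparent constants and masses. Do not apply a correction factor, since avidity could tighten apparent binding while sequestration could loosen it. Cross-check with truncations shown to be monomeric.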